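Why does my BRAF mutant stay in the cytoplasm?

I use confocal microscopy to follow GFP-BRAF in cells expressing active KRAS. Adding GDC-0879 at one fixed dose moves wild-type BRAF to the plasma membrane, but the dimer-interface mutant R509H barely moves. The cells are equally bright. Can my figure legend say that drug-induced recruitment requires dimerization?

Best answer: Not yet, because your mutant may simply carry less drug. Although it lies outside the pocket, R509H can weaken type I inhibitor binding severalfold. Equal brightness cannot reveal that.

Measure GDC-0879 binding to both purified kinase domains by tracer displacement, keeping protein well below the IC50. Using each protein's own tracer Kd, calculate Ki = IC50 / (1 + [tracer]/Kd). If mutant binding is weaker, your images are confounded, so raise the dose and confirm comparable cellular occupancy. Claim dependence only if drug binds, dimers are measurably gone, and recruitment still fails.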